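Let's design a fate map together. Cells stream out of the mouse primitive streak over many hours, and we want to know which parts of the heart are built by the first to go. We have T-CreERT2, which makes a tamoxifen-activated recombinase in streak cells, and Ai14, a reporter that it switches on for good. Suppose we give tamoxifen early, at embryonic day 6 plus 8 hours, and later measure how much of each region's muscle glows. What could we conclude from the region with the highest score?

You'll be tempted to say that its progenitors went first. But in these very mice, that dose lights up most of the muscle in the atria and outflow tract, and about a third in the ventricles. And it is the ventricular progenitors that go first. Your ranking would be upside down.

Remember that tamoxifen stays active for a day at least, so cells leaving well after the dose still meet it. Why should they end up with more label? Probably because T, and with it the recombinase, is lower when the ventricular cells leave, although a longer stay in the streak with the drug could also account for it.

So we ask a different question. How late can we give the drug and still catch each tissue? Once a group of cells has left and turned the driver off, it is out of reach.

Here is how you do it. Allow two hours for mating, and call that time zero, E0. Set up five groups of mothers, and gavage each group once, at E6 plus 8 hours, E6 plus 21, E7, E7 plus 7, or E7 plus 11. The amount is 0.08 milligrams per unit of body weight, presumably per gram. Give one more mother just the vehicle, because label without drug is a leak that you must address first. At each dosing time, open a parallel litter and stage it by shape. Expect a mixture of stages.

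Then collect the hearts at E12.5 and work out the labelled fraction of muscle, region by region. With the dose at E7 plus 7, the ventricles are nearly dark. At E7 plus 11 they are entirely dark, while the atria and outflow tract hang on to an average of a fifth or less. Notice that no group ever shows you the ventricles alone. You learn that they came first by watching them drop out first.

When your question is about order, then, stagger the doses across litters and read the sequence of losses.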